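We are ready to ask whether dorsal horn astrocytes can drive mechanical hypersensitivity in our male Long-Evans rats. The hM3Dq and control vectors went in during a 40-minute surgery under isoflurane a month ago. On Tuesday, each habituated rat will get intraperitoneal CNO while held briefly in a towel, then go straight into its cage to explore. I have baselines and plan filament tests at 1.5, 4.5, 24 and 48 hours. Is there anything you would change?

Go ahead as planned. Anesthesia becomes a problem when it covers the first minutes of astrocyte activation, because losing touch and movement input then appears to favor synaptic weakening and can prevent later hypersensitivity. Your isoflurane exposure was a month ago, and the rats will be exploring as the CNO takes effect, so that concern does not apply. Keep handling consistent, calculate each animal's change from baseline, and subtract the control group's mean change from the hM3Dq group's. A greater threshold drop in the hM3Dq rats can be read as hypersensitivity in the ordinary way.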